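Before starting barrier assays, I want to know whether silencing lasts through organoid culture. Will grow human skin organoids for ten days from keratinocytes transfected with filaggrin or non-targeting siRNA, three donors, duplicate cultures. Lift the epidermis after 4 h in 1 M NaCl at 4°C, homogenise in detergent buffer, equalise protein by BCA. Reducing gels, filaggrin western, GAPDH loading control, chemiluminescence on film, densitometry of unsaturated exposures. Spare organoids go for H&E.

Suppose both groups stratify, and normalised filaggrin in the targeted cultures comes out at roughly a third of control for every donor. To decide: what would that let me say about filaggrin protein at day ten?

I first wonder whether sample preparation could create this difference. Profilaggrin in keratohyalin granules and filaggrin in cornified cells are incompletely extracted by mild detergent, and the salt soak might lose a little protein. But the tissue is cold and intact during splitting, and both groups are handled alike. Recovery would have to be threefold worse specifically in targeted cultures from every donor, and I see no good reason for that.

Could the targeted cultures simply have differentiated less? GAPDH wouldn't reveal that, but both groups stratify and the non-targeting siRNA accounts for transfection stress, so a general delay that large seems unlikely. The H&E will show whether cornification is comparable, bearing in mind that fewer keratohyalin granules would be expected from the knockdown itself. Persistence also makes sense, because differentiating keratinocytes stop dividing and so stop diluting their siRNA.

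I would conclude that knockdown persists at the protein level at day ten, with extractable epidermal filaggrin reduced by roughly two thirds relative to control in all three donors. That is a partial reduction averaged across the tissue, and it needn't mean the siRNA is still active that day. It supports going ahead with barrier assays at day ten.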